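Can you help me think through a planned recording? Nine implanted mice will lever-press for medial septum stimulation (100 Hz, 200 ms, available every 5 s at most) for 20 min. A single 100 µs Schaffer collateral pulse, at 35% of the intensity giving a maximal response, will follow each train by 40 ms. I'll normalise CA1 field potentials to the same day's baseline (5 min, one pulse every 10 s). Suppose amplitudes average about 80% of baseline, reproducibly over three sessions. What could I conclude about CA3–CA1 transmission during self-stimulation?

A fixed, submaximal Schaffer collateral pulse probes how strongly CA1 responds to CA3 input, with room for change in either direction. Your pulses could come twice as often as at baseline, which raises the question of facilitation. However, facilitation at this synapse fades within about a second, so intervals of both 5 and 10 s allow it to disappear. Any remainder would also enlarge the response, so it cannot explain a fall.

You could therefore conclude that evoked CA3–CA1 transmission is reproducibly reduced by about 20% during self-stimulation, as sampled 40 ms after each septal train. Average the three sessions within each mouse, and test the nine resulting values against baseline.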